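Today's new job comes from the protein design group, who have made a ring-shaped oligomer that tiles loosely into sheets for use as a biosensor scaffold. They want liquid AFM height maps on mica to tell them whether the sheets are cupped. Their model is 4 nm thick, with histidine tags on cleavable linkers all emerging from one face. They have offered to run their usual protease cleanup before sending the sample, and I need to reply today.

What will hold this protein on a negative surface once it has been cleaved? Possibly nothing will. I would end up adding magnesium and piling on protein, and a loosely joined sheet pulled directly onto mica might lose the very cupping they want measured. I will ask them to skip the protease. With all the tags on one face, the sheet could rest on flexible, charged tethers and keep some freedom to bend.

The histidines need mild acidity for that, so I will check solubility at pH 6.5 and start there, leaving out divalent cations. I will load 50–100 ng and keep scanning for up to an hour. An empty field means trying half a pH unit lower or a touch more sample.

I need gaps of bare mica to see whether the layer stands modestly above 4 nm. For each separate patch, I will take a single-frame profile and compute arctan(rim rise / horizontal distance).

I am borrowing this idea from microcompartment shell proteins, and it may not transfer. If I see cupping, I will request a lysine-tagged version to check it.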